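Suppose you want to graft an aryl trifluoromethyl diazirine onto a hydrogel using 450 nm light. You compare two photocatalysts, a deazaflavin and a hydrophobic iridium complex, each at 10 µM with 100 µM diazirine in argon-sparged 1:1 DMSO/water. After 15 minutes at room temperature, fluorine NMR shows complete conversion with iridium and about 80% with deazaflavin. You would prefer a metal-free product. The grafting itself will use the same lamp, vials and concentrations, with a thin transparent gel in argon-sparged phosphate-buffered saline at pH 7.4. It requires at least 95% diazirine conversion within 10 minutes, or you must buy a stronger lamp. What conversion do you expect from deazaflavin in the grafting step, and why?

If the deazaflavin reaction is first order, 80% in 15 minutes means about 0.11 per minute, or 66% in 10 minutes. Reaching 95% requires 0.30 per minute, nearly three times faster. But that extrapolation assumes the rate survives the move from half DMSO to buffer.

The diazirine barely absorbs at 450 nm, so activation should depend on triplet energy transfer competing with the catalyst's other decay routes. With only 100 µM acceptor and a plausible transfer constant of ten to a hundred million per molar per second, capture takes roughly 0.1 to 1 millisecond. That is slow enough for even a weak competing quencher to matter.

Oxygen would be one, but both solutions are sparged. DMSO, however, is present at about 7 M, some seventy thousand times the diazirine concentration, and it can be oxidised by excited flavin-type chromophores. A quenching constant of merely ten thousand per molar per second would remove triplets in about 14 microseconds, comfortably beating transfer. Removing DMSO could therefore raise the productive fraction severalfold, until intrinsic decay takes over. That is an expectation, since I have no measured lifetimes.

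Could the buffer take that gain away? Chloride is abundant at about 140 mM, but is difficult to oxidise in water, and phosphate is a poor electron donor. A thin transparent gel should cost little light and leave small molecules mobile. Aggregation mainly threatens the hydrophobic iridium complex. Photon supply also seems adequate: 10 µM catalyst might absorb a tenth of the light, so ten milliwatts on a millilitre supplies roughly two absorbed photons per diazirine each minute, leaving room for better efficiency.

I expect deazaflavin to be faster in buffer and to reach about 95% or more within 10 minutes. I am moderately confident, and surer of the direction than of clearing the threshold. I would hold off buying the lamp and check one 10-minute run under the actual grafting conditions by fluorine NMR.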